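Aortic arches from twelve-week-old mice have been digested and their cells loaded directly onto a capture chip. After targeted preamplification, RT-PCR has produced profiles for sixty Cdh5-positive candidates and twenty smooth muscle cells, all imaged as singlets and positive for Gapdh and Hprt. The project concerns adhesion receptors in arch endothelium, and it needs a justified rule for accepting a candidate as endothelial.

Accept candidates whose Myh11 is far below the smooth muscle level, then verify them with other genes from both lineages. The rule follows from how the signal forms.

Expression is E = 2^(24 − Ct), taking 24 as the detection limit. Suppose, for illustration, that smooth muscle has a median Myh11 Ct of 11 and candidates have a median of 21. Their expression values are 8,192 and 8. Both exceed zero, so requiring absence rejects both despite a thousandfold difference. Preamplified traces could disqualify all sixty candidates this way.

A hidden doublet sums its parts, giving 8,200, and therefore sits with smooth muscle. A boundary equally distant in fold terms is the geometric mean, 256, corresponding to Ct = (11 + 21)/2 = 16.

Substitute your own medians, and use the midpoint only if your plot shows a clear gap there, since this background is not widely documented. Keep later or undetected signals, and flag overlaps.

Accepted cells should generally show Gpr116 and Eltd1 with little or no Lgr6 or Mrgprf. By the same addition, strong expression of both pairs suggests two cells.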